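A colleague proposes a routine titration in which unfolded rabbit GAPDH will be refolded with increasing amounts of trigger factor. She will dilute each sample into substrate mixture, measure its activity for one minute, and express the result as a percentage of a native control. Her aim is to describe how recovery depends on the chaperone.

She should keep recording until each trace stops steepening, then divide its steepest straight slope by that of equally concentrated native enzyme. Trigger factor delays the assembly of largely folded GAPDH monomers, increasingly so at higher concentrations, and a one-minute reading would count that delay as failed refolding. Recovery may still decline at the top, so she should also assay a lagging low-chaperone sample with and without trigger factor added to her highest carryover. If the addition reduces the final slope, she should match carryover throughout or present her yields as minimums.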